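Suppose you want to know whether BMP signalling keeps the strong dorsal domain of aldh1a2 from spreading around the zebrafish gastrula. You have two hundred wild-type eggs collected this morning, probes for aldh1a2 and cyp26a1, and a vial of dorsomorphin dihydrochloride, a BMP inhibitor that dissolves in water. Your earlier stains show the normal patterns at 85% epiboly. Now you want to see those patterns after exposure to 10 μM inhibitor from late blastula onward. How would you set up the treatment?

The usual approach is to drop the eggs straight into the drug, trusting a small molecule to cross the chorion. But with this salt, dose and stage, intact embryos are reported to dorsalize much more weakly. You could see nearly normal stains and wrongly dismiss BMP. So take the chorions off before you dose.

Beforehand, make a 10 mM stock in water and freeze aliquots at −80°C. Coat your dishes with 1% agarose in E3, because naked embryos tear on plastic. Keep that layer thin to limit drug dilution.

At about three hours post fertilization, put the embryos, including controls and spares, in 0.5 mg/mL pronase. When swirling collapses the first chorions, wash three times in E3. From here on, keep them submerged and use a wide, fire-polished glass pipette.

At sphere to dome, move about thirty, with minimal liquid, into 5 mL of E3 containing 5 μL of stock. Controls get water. Incubate in the dark at 28°C until 85% epiboly, fix overnight in 4% paraformaldehyde at 4°C, wash, and store in methanol.

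What should you see? Expect moderate dorsalization, with strong aldh1a2 extending towards the ventral midline and ventral cyp26a1 absent. Score that ventral domain specifically, since the margin and anterior neurectoderm also express cyp26a1. Raise a few siblings to confirm elongation at early somite stages and tail defects at one day. If the effect is weak, check that the chorions were off before trying more drug, which risks off-target effects.

The chorion probably limits access, but that is untested, and the warning rests on one laboratory's unquantified observation. It need not apply to free-base dorsomorphin in DMSO or other inhibitors. To check your own formulation, split a clutch into intact and dechorionated groups, give each drug or vehicle, and compare how often and how severely they dorsalize.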